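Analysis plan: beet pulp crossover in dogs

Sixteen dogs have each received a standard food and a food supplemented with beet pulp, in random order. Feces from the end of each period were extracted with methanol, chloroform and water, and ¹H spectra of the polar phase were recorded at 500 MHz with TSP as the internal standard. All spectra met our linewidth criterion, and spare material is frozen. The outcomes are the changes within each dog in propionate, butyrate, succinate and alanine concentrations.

Integrals will be converted to concentrations only after broad background has been assessed. These extracts can retain material, probably macromolecular, that raises the baseline at 1–5 ppm while leaving lines sharp. Each integral then gains the mean background height multiplied by the window width. Pairing will not cancel a background that changes with diet, and normalization cannot remove an additive error.

1. We will overlay the spectra at one scale, enlarge 1–5 ppm, and look for diverging baselines. Heights between peaks will be compared by diet. If baselines are flat and consistent, we will integrate directly.
2. Otherwise, since filtering every sample is impractical, we will ultrafilter matched aqueous aliquots from both diets. The 3 kDa filters will be rinsed ten times to remove glycerol, and samples spun at 14,000 × g for 30 minutes at 4 °C.
3. We will convert a search width W to points as n = W/(Hz per point), using our own processed resolution.
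4. For each phased, unfiltered spectrum y, we will calculate z(i) = y(i) − min[y(i−n), …, y(i+n)]. The mean of the first sixteenth of z, confirmed to be free of signals, will be subtracted throughout.
5. We will start at 175 Hz and try widths on either side, because that value suits rat feces at 700 MHz and may not transfer. Small widths erode peaks, and large ones leave background. The width best reproducing the filtered baselines will be used for both diets.
6. We will exclude the widened water region, confirm that baselines converge, and reintegrate. Differences from the raw integrals will estimate the bias.

A diet effect will be accepted if it persists at neighboring widths and appears in the filtered aliquots. The correction has limited validation and cannot restore extraction losses, so the four outcome metabolites will be checked by standard addition.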